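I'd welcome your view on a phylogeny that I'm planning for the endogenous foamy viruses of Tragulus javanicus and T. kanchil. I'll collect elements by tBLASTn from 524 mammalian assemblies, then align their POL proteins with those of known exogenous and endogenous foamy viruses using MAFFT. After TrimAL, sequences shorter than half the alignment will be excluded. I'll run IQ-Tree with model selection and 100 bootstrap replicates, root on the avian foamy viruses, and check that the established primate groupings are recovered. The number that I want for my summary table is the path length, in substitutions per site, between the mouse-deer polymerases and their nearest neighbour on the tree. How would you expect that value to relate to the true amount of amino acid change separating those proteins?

My first thought is recombination, since a POL tree needn't match the history of env or the whole virus. But your number concerns the polymerases themselves, so a different ancestry for env wouldn't alter it. It would take a substantial exchange within pol between divergent lineages to distort it, and nothing here suggests that.

Next I'd consider what the branches measure. IQ-Tree's model corrects for repeated substitutions at a site, so the path should exceed the raw proportion of differing residues and come much closer to the real amount of change. Foamy virus POL is long and fairly conserved, and dropping short fragments helps keep that estimate stable. Changes acquired after endogenization count too, as they are real differences between these sequences. Trimming tends to remove the most variable regions, and the correction can miss some changes at the fastest sites, both of which nudge the value down.

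I'd expect a reasonable estimate of the true change, probably slightly low for the full-length proteins. Report it as amino acid substitutions per retained POL site, naming the model.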